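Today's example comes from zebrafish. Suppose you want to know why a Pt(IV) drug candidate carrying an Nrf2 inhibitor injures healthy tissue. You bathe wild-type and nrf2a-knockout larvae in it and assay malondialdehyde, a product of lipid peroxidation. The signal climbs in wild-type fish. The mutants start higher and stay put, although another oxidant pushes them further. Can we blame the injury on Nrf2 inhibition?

We can't yet. This molecule frees its platinum and its inhibitor only when reduced, and Nrf2 helps supply a cell's reductants. Your mutation may have removed the target and slowed the drug's activation in one stroke. The high starting signal fits both stories, and the oxidant tells you only that the assay could read higher.

So give both genotypes free cisplatin, which skips the reduction. If mutants respond to it while ignoring the prodrug, suspect delivery or activation.

Then comes the experiment that decides. At several times, wash larvae of each genotype and measure total platinum for uptake, plus intact prodrug and freed inhibitor by LC-MS for release. Equal uptake with less release means activation is impaired. If both match, you have support for Nrf2 dependence.

Could you just assay glutathione? No, because protein cysteines can do the reducing, so neither a low nor a normal value answers the question. Laboratories disagree about what these drugs need, and fish may differ from cultured cells, so check release in your own animals.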